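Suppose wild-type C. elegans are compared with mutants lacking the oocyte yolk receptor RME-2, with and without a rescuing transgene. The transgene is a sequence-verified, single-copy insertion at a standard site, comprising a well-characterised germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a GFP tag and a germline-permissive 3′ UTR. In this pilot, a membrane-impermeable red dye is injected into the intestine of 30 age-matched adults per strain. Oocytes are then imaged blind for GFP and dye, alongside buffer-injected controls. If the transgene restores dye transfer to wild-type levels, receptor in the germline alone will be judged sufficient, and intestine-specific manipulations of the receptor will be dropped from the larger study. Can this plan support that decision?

Your readout is red dye in oocytes, and your decision requires that it arrived through the intestine's normal export route in animals with no intestinal receptor. Buffer injections account for autofluorescence, while blinding and age matching deal with scoring bias and reproductive stage. The mutant will show whether the signal depends on RME-2, and successful rescue would itself show that the tagged protein works.

Is the receptor confined to the germline, though? A single copy at a standard site limits array and position effects, and the promoter is well characterised. But a coding region amplified from genomic DNA retains its introns, which can contain enhancers, and a germline-permissive UTR does not exclude somatic expression. If rme-2 normally functions in the intestine, which is the very possibility you are testing, its own sequences might carry that expression into your construct. Sequence verification and oocyte GFP would not reveal this, and weak intestinal GFP could be hidden by gut autofluorescence.

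Then there is the dye's route. The needle crosses the body cavity to reach the intestine, and any dye spilled there becomes available to oocytes without intestinal export. Oocyte uptake could still require RME-2, giving bright wild types, dark mutants and complete rescue even if the intestine normally needs the receptor too. Membrane impermeability does not prevent escape through a puncture, and buffer injections cannot detect it.

Either possibility could produce your expected result and lead you to drop the wrong experiments, so the plan does not yet support that decision. Run the pilot with two additions. Image each animal immediately after injection and retain only those with dye confined to the intestine, and test the rescued strain for intestinal transgene RNA by single-molecule FISH, using its germline as the positive control. If cleanly injected animals show full rescue without detectable intestinal expression, drop the intestine-specific manipulations.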